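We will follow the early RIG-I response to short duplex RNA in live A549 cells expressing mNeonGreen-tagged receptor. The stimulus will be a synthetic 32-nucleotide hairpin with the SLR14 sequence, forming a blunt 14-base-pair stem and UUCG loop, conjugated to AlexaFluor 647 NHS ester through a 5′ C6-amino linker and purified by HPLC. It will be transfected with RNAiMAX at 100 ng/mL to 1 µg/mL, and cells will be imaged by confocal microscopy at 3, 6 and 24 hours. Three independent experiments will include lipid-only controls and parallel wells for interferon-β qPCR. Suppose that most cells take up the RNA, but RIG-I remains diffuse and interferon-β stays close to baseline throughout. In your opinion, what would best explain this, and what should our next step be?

Uptake without interferon means that the RNA either never reached RIG-I or was not recognised. Lipid-only wells and qPCR cannot distinguish these, because neither supplies a known agonist.

Endosomal trapping could make uptake look better than it is. However, RNAiMAX delivers short duplexes well to A549 cells, so complete failure across these doses is unlikely.

Working back to the synthesis reveals a larger problem. SLR14 owes its potency to a 5′ triphosphate on a blunt end, which the RIG-I C-terminal domain grips. Here the C6-amino linker occupies that position, so the hairpin has no triphosphate. Dye bulk could further obstruct end binding, but a smaller dye would not help, since even an unlabelled 14-base-pair hairpin without a 5′ di- or triphosphate is a poor agonist.

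The best explanation is therefore an inactive ligand, and the diffuse signal says nothing about how activated RIG-I behaves. The next step is to remake SLR14 with a 5′ triphosphate and the dye on an internal amino-modified loop nucleotide, confirming both by mass spectrometry. It should be tested for interferon-β induction beside unlabelled triphosphate SLR14 and a 5′-hydroxyl control, in tagged and parental cells, which also checks delivery and receptor function before imaging resumes.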